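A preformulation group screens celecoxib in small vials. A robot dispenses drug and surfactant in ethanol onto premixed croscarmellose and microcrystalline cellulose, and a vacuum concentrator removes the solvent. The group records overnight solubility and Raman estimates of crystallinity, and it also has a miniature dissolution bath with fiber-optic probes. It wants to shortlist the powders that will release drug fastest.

**1. Can the shortlist be drawn from the most soluble, least crystalline samples?**

No, because neither measurement shows how quickly drug escapes the dried solid. Every vial had its drug solution evaporated in contact with microcrystalline cellulose, which can make release slower or faster than from a dry blend. The group needs early readings from the probes.

**2. Which preparation is missing from the screen?**

The robot should also dispense onto croscarmellose by itself, at about 2.5 parts per part of drug, with the cellulose stirred in once the solvent has gone. Varying surfactant is no substitute, since a powder slowed by its drying route may stay slow at every level.

**3. How should the group decide between routes?**

It should record the first ten minutes of dissolution for the new powder, its premixed twin of equal composition, and a dry blend, keeping dose and granule sieve fraction constant. Labs have not found a consistent winner, and the case for late addition rests on one drug. The ranking must therefore be established for celecoxib in the intended medium.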